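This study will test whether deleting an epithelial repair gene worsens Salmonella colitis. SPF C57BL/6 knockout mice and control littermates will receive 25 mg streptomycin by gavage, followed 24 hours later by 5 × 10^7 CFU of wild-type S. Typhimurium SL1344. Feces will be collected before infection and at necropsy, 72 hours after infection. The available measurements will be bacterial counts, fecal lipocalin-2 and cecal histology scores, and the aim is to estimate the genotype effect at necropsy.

Streptomycin can produce heavy colonization with little inflammation when SPF mice receive a SPI-2-deficient strain, and it can give weaker colitis with wild-type bacteria before about 24 hours. Those designs favor ampicillin pretreatment if the strain is resistant. Here, both secretion systems are intact and sampling is at 72 hours, when colitis is normally well established. We will therefore keep streptomycin for all animals.

As routine quality control, we will check that baseline lipocalin-2 is low and that control littermates finish densely colonized, with lipocalin-2 comfortably above 200 ng/g and inflamed ceca.

The primary outcome will be the cecal histology score, assigned blind to genotype and compared by a rank-based test stratified by litter. We will analyze log-transformed lipocalin-2 with genotype as a fixed effect and litter as a blocking factor. Log-transformed bacterial counts will be analyzed in the same way to show whether any difference in disease accompanies a difference in burden.

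We will report effect estimates with 95% confidence intervals and account for every animal removed at a humane endpoint.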